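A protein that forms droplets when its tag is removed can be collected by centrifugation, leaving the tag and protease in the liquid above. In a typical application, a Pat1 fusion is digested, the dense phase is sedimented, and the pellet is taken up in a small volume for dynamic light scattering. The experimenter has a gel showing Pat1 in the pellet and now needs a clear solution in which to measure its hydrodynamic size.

The resuspension buffer and the age of the pellet decide whether this works. High salt is the customary choice, but Pat1 and Edc3 condensates tolerate it, and glycerol too. Extra buffer helps little because they form even at submicromolar concentrations. Arginine dissolves them, and less is needed after an hour than after a day.

Before committing the batch, prepare fresh trial pellets. Resuspend them in equal volumes containing 0, 50, 100, 250, 500 and 750 mM arginine at pH 7.5, alongside salt and glycerol controls. Examine them microscopically, spin again, and calculate recovery as the supernatant band intensity over that of an equal unspun volume. Adopt the lowest concentration that recovers nearly everything.

Then cleave the batch, pellet promptly, rinse briefly and resuspend at once. Concentrated stocks may require more arginine. Clarify, retain all fractions, and measure that day with arginine still present, correcting for buffer viscosity.

Preparative yields are not established, and clarity does not guarantee native protein. Compare size with never-condensed material and at two arginine concentrations.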